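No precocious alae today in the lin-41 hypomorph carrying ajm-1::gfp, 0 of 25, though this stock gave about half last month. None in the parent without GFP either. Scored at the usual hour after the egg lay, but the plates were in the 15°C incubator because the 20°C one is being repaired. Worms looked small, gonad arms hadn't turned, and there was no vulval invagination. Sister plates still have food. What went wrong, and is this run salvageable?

The worms were too young, and the run should be salvageable from the sister plates. Development takes roughly 1.5 to 1.7 times as long at 15°C as at 20°C. Unturned gonad arms and no invagination put them at mid L3 or earlier, before the L3 molt when precocious alae form. The parent was equally delayed, so there is no reason to blame the GFP.

1. Leave the sister plates at 15°C and multiply your usual interval from egg lay by about 1.6. If you normally score at 48 hours, expect roughly 72 to 82 hours, and start checking several hours beforehand.

2. Pick early to mid L4 animals with a clear vulval invagination and reflexed gonad arms. Don't wait for adults, whose alae no longer tell you about precocious development.

3. Score 25 to 50 of each strain, with an adult on the pad to confirm that you can resolve alae. Record today's count as too young to score.

Temperature can change a hypomorph's penetrance, so label these as 15°C data and keep them separate from last month's. If properly staged animals still lack alae, you miss the window, or you need a direct comparison, repeat the egg lay in a borrowed 20°C incubator.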